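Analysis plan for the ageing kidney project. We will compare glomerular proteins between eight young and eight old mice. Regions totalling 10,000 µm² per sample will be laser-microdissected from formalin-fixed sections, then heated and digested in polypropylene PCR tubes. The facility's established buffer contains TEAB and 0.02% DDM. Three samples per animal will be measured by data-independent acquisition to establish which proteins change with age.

The priority is to prepare every sample with the same established buffer, including its DDM. Detergent can reduce identifications when fixed tissue is processed in droplets hanging from Teflon, where there is probably little adsorption to prevent and 13 µL of plain 25 mM TEAB is the better start. Our samples sit against polypropylene, which adsorbs scarce proteins and peptides, so the usual reason for adding DDM applies.

1. We will randomise samples across preparation batches, balancing ages, and confirm that the tissue has reached each tube.
2. We will add buffer, close the tubes and reverse crosslinks with the facility's standard heating programme.
3. After cooling and spinning down condensate, we will digest with trypsin/Lys-C, acidify and load conditioned C18 tips.
4. Reagent and empty-membrane blanks will accompany each batch, since background alone can produce hundreds of protein identifications.
5. Injection order will be randomised. Searches will use a 1% false discovery rate, with fixed cysteine alkylation only if an alkylating reagent was used.
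6. We will inspect identification counts, coefficients of variation and missed cleavages before revealing the age labels.
7. Intensities will be log-transformed, normalised and averaged within each mouse, because the animal is the independent unit.
8. We will compare ages with moderated t-tests and report fold changes with Benjamini–Hochberg adjusted p-values.

Evidence on detergent effects is mixed across laboratories. Before using study material, the analyst should therefore check recovery in these tubes with and without DDM, using at least five matched spare samples per condition and searching each condition separately. The established buffer stays unless that check gives a clear reason to change it.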